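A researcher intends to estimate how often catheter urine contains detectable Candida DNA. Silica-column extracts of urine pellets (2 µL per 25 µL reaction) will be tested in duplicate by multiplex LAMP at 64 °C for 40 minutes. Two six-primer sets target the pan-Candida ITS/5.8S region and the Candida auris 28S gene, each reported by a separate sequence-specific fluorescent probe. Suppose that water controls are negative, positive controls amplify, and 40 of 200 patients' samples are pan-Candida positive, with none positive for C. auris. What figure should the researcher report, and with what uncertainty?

The observed proportion is 40 of 200, and the main question is whether those signals really represent Candida. Catheter urine often contains abundant bacteria, and twelve primers offer opportunities for mispriming that water controls cannot test. However, LAMP needs several correctly arranged matching sites, bacteria lack the eukaryotic ITS/5.8S target, and a signal also requires recognition by a sequence-specific probe. About ten false positives would be needed to move the estimate to the edge of its sampling interval, which is unlikely by this route. The silent C. auris channel also argues against indiscriminate probe signal.

Inhibition could hide some weak positives, but pelleting and silica purification remove most urinary inhibitors, and the stated quantity is detectable DNA. A frequency of one in five is also plausible in catheterised patients.

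The researcher should report Candida DNA detectable by this assay in 20% of patients, with a 95% Wilson confidence interval of about 15 to 26%. C. auris was detected in 0 of 200, with an exact two-sided 95% interval of 0 to about 1.8%. These figures describe DNA detection in the sampled population and do not distinguish colonisation from infection.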